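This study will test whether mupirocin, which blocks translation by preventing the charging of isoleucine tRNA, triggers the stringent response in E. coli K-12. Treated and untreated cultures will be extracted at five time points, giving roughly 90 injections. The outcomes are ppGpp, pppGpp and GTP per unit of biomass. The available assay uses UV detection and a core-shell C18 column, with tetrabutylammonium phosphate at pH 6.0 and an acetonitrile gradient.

We will quantify ppGpp and induced pppGpp in a separate strong anion-exchange run, and routinely wash the C18 column with 50 mM EDTA at pH 8.0. We will verify its pH tolerance and rinse with mostly water around each wash.

Under these conditions, ppGpp splits after 30–50 runs on one or more core-shell packings, well short of a reported life near 250. Washing restores the shape, so splitting alone will not justify replacement. Because UV quantification of both alarmones remains unreliable after washing, only the GTP outcome will come from C18.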